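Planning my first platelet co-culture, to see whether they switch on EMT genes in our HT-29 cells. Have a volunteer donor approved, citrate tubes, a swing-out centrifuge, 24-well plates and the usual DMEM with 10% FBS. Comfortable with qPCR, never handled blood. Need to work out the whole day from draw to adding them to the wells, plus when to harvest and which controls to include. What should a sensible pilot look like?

Compare washed platelets, buffer alone and 5 ng/mL TGF-β1 in triplicate, allowing three hours for preparation.

- Seed 5 × 10⁴ cells per well two days ahead, switching to 0.5% FBS overnight.
- Have a phlebotomist draw 20 mL (no aspirin for ten days). Use BSL-2 precautions and keep it at room temperature.
- Spin at 200 g for 15 minutes, brake off, and collect the upper plasma.
- Add 1 µM PGE1, pellet at 800 g for 10 minutes, wash likewise in calcium-free Tyrode's, resuspend and rest for 30 minutes.
- Count, then add 10⁷ or 5 × 10⁷ per well in 0.5 mL serum-free DMEM.
- Rinse and harvest at 24 and 48 hours for SNAI1, VIM and CDH1, including platelet-only RNA.

HT-29 lacks functional SMAD4 and may respond weakly, so include A549 as a positive control. If TGF-β1 works but platelets barely do, DMEM's calcium may be activating them prematurely. Try titrating EGTA around 2 mM just before adding them, with EGTA-only controls to check baseline and attachment. Above about 3 mM, induction can disappear.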